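I could easily take some mutations in the plant immune receptor RPS4 for harmless, since the overexpressed receptor still kills tobacco cells alongside its partner. But the same changes disable its isolated signalling domain. Perhaps sheer quantity covers the defect, or perhaps the whole complex signals differently.

I also think of a fluorescent reporter that cells should destroy unless a particular RNA shields it. Express it too strongly and it shines anyway, probably because destruction falls behind. What I take from both is that a plentiful protein can look on when it ought to look off.

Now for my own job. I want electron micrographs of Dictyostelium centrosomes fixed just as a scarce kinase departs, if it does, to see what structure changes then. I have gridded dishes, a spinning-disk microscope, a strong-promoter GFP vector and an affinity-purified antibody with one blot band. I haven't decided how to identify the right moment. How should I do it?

I need to see a natural disappearance, and extra copies tend to hide exactly that. My vector would resemble the overdriven reporter, with the centrosome still shining after the native kinase would have gone. As with the receptor, a positive result would be too easy to get. I might fix too late, or abandon the project believing there is no departure.

I'd be tempted to settle it with the antibody. However, one band could contain both my kinase and a permanent coiled-coil protein. That is only a possibility, but it means that matching, unbroken signals would justify trusting neither.

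So I'll knock in mNeonGreen, using homology arms of 500–700 base pairs and no added promoter, then check the locus by PCR and compare mitotic duration with the parent. If I need more light, I'll use tandem copies with different codons and leave expression untouched. I'll film with red tubulin every 15 seconds, and choose the fixation point from when that signal becomes undetectable.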